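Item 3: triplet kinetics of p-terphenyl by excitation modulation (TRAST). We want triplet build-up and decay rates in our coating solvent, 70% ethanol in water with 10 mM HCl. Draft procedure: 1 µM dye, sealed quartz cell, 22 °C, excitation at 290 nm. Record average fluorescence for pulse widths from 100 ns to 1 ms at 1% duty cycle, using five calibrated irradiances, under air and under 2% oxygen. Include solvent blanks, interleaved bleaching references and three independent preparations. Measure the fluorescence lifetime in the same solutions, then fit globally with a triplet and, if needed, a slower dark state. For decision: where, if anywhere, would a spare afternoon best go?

At 1 µM, inner filtering and encounters between dye molecules should be minor. p-Terphenyl has no basic group for 10 mM acid to protonate, and any singlet quenching by the medium is captured by measuring the lifetime in the same solutions. Any effect of chloride on the triplet belongs in the answer, since rates in this solvent are the goal. Blanks cover ultraviolet background, interleaved references track bleaching, and the irradiance series with an optional slower state allows for photoinduced radicals. None of these calls for extra bench time.

The pulse spacing deserves a calculation. At 1% duty cycle, a 100 ns pulse is followed by only 9.9 µs of darkness. Taking dissolved oxygen under air as roughly 1 mM and triplet quenching as roughly 10⁹ per molar per second gives a triplet lifetime near 1 µs, so recovery is essentially complete. Under 2% oxygen, the lifetime would be nearer 10 µs, and about a third of the triplets could survive until the next pulse. These are order-of-magnitude estimates, but they show that full recovery cannot be assumed at the shortest widths.

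The consequence is limited, however. By a pulse width of 500 ns, the gap is about five such lifetimes and carry-over is below 1%. The affected points are also those in which each pulse creates the least triplet. Moreover, survival between pulses is governed by the decay rate already being fitted, so it can be included exactly within the kinetic model, using the known pulse period and no additional parameter. Repeating the series at a lower duty cycle would sacrifice signal to remove something calculable.

The pulse range otherwise brackets both expected lifetimes, and five calibrated irradiances help separate excitation-dependent build-up from decay. The two oxygen levels help distinguish the triplet from a slower dark state.

No additional experiment needs the afternoon. Run the measurements as drafted, and have the global fit use the periodic steady state of the pulse train.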